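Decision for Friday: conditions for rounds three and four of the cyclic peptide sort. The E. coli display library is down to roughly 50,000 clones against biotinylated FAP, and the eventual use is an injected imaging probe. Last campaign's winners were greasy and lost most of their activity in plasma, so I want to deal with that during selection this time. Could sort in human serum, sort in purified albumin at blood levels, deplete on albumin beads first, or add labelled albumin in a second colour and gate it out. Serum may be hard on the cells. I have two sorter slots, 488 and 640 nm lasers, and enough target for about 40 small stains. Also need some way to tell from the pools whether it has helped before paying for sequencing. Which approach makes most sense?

I'd sort both rounds in 40 mg/mL fatty-acid-free HSA, which penalises peptides that albumin sequesters without exposing E. coli to complement. Try 20 nM FAP, then 5 nM, adjusting to your round two signal. Screen a million cells each time and keep the top 1%.

Bead depletion and second-colour gating can miss weak albumin binding, so add beads only if stickiness persists. Save serum for testing synthesised hits, since it also contains soluble FAP.

Before sequencing, stain pools two, three and four together, with and without HSA, in duplicate at one subsaturating concentration. Include an old greasy winner and, if available, an unrelated FAP binder that doesn't bind albumin, making 20 stains. This much HSA may brighten binders while negatives stay blank, so an unchanged signal could hide partial sequestration. Use low-binding tubes to limit FAP loss to plastic. Signal retention in HSA rising across rounds towards that of the unrelated binder means it has helped.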